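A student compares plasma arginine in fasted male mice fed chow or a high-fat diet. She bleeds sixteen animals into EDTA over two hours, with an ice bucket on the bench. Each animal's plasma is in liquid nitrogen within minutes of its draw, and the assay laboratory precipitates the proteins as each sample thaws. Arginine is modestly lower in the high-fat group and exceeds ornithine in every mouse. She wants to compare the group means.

Each plasma sample was frozen within minutes. Why does that matter?

Mouse whole blood left on ice for two hours can yield arginine below 20 µM and ornithine above 150 µM, probably through arginase activity. Her session was long, but her blood never waited.

Does anything else suggest conversion in the tube?

No. Proteins were removed on thawing, and arginine exceeds ornithine throughout, as it normally does.

How should she proceed?

She should compare the means as planned and report the difference, with its confidence interval, as a difference in circulating arginine.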